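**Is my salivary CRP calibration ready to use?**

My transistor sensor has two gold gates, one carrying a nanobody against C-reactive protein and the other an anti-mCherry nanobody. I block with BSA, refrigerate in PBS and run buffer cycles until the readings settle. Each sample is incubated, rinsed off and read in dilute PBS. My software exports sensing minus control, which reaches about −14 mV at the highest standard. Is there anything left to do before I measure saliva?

**Best answer**

Export the two gates separately first. A BSA-blocked control can climb in potential after touching proteins, including ones that leave during the rinse. Your buffer cycles contain no protein and cannot expose this. Since your response is negative, a climbing control would inflate it, and a few millivolts would be a large share of your total.

Run CRP-free matrix and every standard over spare controls. If they move more than your blanks do, prepare fresh gates as follows:

1. Leave both sensing and control gates in 10 nM lysozyme in 1× PBS overnight at 4 °C.
2. Wash with 1× PBS and give them 15 minutes in blank sample buffer at room temperature.
3. Rinse and take the baseline in 0.001× PBS.
4. Apply samples for 15 minutes at physiological ionic strength, rinsing and reading as before.

You want a flat control, with the CRP dependence coming from the sensing gate. Check both, because support for this recipe is narrow and positively charged lysozyme may associate with acidic proteins such as CRP. If it interferes, screen other dilute protein blockers.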